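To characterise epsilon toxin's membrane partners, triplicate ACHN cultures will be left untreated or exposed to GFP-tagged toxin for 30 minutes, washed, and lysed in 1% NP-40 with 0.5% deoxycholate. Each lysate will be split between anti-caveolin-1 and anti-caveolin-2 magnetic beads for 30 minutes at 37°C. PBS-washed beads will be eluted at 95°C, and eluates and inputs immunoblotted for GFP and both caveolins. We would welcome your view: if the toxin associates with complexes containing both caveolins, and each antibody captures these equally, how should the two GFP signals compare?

The comparison depends on what each antibody brings down. Caveolin-1 and caveolin-2 form stable hetero-oligomers, so either antibody can recover the same assemblies. With lysate split evenly and equal capture, each should also recover the same amount of associated toxin.

One concern is that toxin could ride along in undissolved rafts without associating with caveolins. That would matter if substantial membrane fragments survived, as they can in cold, non-ionic detergent. Here, deoxycholate alongside NP-40 and a 37°C incubation both favour dissolving those domains, so I would not expect them to dominate. Some tightly bound lipid may remain, and co-precipitation cannot establish direct contact in any case.

Toxin could also stick to the antibody-coated beads, particularly as PBS washes are mild and toxin oligomers expose hydrophobic surfaces. Untreated cells cannot reveal this because they contain no GFP-toxin. To obscure the comparison, sticking would have to rival specific capture. Washing the cells removes most free toxin, and binding occurs briefly in detergent and competing lysate protein, so modest background is more likely. Because background could also give matching bands, a portion of treated lysate on isotype-matched IgG beads is worth including before you treat the result as evidence of association.

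Under your assumptions, the two GFP signals should be about equal, with both caveolins present in each eluate and no toxin-specific GFP band in untreated samples. Compare the total toxin signal in each lane relative to the shared input, including any high-molecular-weight oligomer that survives heating in SDS. Similar signals above the IgG background would support association with complexes containing both caveolins, without showing which caveolin, if either, touches the toxin.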